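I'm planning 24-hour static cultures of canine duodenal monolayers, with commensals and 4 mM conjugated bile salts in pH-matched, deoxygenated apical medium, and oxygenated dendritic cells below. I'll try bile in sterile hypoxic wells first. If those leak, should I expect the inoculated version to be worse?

Best answer: A pH shift is the usual suspect with additives, but you've matched that. The weak link is extrapolating from a pared-down culture, since cells lacking their normal surroundings often seem unduly delicate. Cultured heartworm larvae, probably frail from their upbringing, can be paralysed by doses that host-reared larvae shrug off. Your germ-free wells could likewise frighten you away from a dose that works.

The inoculated version might actually be better. In this kind of hypoxic model, bile and commensals can each be ruinous alone yet harmless together, for unknown reasons. I can't promise that for dog cells, so run 0, 2, 4 and 8 mM, with and without bacteria, in the otherwise complete setup. Check live/dead staining and dye permeability against wells receiving neither. If 4 mM passes with bacteria, use it, whatever happens in the sterile wells.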